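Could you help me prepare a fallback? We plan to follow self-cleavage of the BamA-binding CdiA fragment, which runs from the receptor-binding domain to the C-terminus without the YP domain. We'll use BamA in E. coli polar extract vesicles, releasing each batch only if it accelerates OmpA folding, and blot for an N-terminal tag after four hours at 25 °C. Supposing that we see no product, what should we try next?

Most people would suspect misfolded BamA, but any batch that passes your OmpA test contains working protein.

Look instead at what that test certifies. It approves a preparation for one of a protein's jobs, and you want it for another. When two processes share a protein but take different steps, they can need different surroundings, so a healthy positive control can sit beside a dead assay.

OmpA relies on BamA's folding machinery. CdiA appears merely to dock on BamA and then enter the bilayer by itself, which is probably why their lipid needs differ. A blank blot could send you through rounds of protein purification, or persuade you that a cofactor is missing.

Change the lipid first. Polar extract supports folding by BamA but gives no detectable cleavage of this fragment. The lipids known to work are saturated phosphatidylcholines with 10 to 14 carbons per chain, and the 14-carbon DMPC is best.

Mix 40 µl of sonicated DMPC at 20 mg/ml with 200 µl of 10 µM BamA in buffer containing 0.03% dodecyl maltoside. Leave it on ice for five minutes, add 8 ml of detergent-free buffer, and chill for 30 minutes. Pellet, resuspend in 200 µl and sonicate briefly. Then combine 2.5 µM BamA with 1 µM CdiA at a steady 25 °C. Expect over 70% cleavage in four hours, and run empty DMPC liposomes alongside, which should give only about a tenth.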